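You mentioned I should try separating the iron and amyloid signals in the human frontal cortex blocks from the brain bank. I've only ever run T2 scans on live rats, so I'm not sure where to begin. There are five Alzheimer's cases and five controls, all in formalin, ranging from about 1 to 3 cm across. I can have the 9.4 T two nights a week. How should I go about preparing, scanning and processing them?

Use a 3D multi-echo gradient echo scan for susceptibility and R2*, add a spin echo scan for R2, and combine them with chi-separation. This gives paramagnetic and diamagnetic maps, which need histology before you can call them iron and amyloid. Pilot one case and one control, then allow about three weeks at two blocks a night.

- Ask the bank for fixation times and postmortem intervals, since years in formalin can alter iron and relaxation. Confirm permission to section and local handling rules.

- Wash the blocks in plenty of PBS at 4 °C for about a week, changing it daily, because formalin shortens T2. Immobilise them in Fomblin or Fluorinert and remove bubbles under gentle vacuum, as air mimics iron. Degassed PBS is cheaper but gives background signal.

- Let samples reach room temperature, use the smallest volume coil that fits your largest block, and orient them consistently. Shim, then check for bubbles with a five-minute gradient echo before committing the night.

- Start at 100 to 150 µm isotropic, with eight monopolar echoes from about 3 to 31 ms, TR 60 ms and a 20° flip angle. A 32 mm cube at 125 µm takes about 65 minutes per average, so try three. Save phase and raw data, since the default is often magnitude only.

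- Keep one voxel size for large and small blocks, since coarser voxels blur plaques and may mimic more iron and less amyloid. That is uncertain for human tissue and chi-separation, so check by cropping your pilot k-space and reprocessing.

- Add a multi-echo spin echo with the same coverage at about 300 µm, with echoes from 8 to 80 ms.

- In SEPIA, unwrap the phase, remove background fields with V-SHARP and calculate susceptibility. Subtract registered R2 from R2* to get R2′, then run the chi-separation toolbox. Its 3 T relaxometric constant needs scaling, with about 430 Hz/ppm a reasonable start. If R2 mapping proves difficult, DECOMPOSE needs only gradient echo data.

Compare cortical means per donor, as most individual plaques won't be resolved. Finally, stain matching sections for iron with DAB-enhanced Perls, for amyloid beta, and for myelin, which is also diamagnetic and can outweigh amyloid.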